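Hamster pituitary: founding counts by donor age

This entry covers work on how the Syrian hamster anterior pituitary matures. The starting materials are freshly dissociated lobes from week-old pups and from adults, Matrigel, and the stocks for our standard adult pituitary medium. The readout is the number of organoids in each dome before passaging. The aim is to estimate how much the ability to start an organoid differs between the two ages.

A quick run in standard medium could wrongly report that age hardly matters. In mice, the rich adult recipe suppresses neonatal cells and can conceal a difference of tens of times.

1. Prepare a second medium from the usual base, adding only RSPO1, EGF, SB202190 and cholera toxin at standard doses. Neonatal mouse cells need these four and do much better without the remaining factors.
2. Divide at least three independent preparations per age between both media, at 10,000 cells per dome. Splitting separates medium effects from donor variation.
3. Feed and count on one schedule, then test the age-by-medium interaction with preparation as a random effect. This shows whether medium changes the age gap.
4. Base the main comparison on reduced medium if pup yield rises and adult yield holds. Adult losses would inflate the ratio.
5. Also report organoids ÷ (cells seeded × starting SOX2-positive fraction), since stem cell frequency may differ.
6. If step 4 fails, omit factors singly and test the necessary ones together at both ages. The mouse evidence is limited and may not transfer.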